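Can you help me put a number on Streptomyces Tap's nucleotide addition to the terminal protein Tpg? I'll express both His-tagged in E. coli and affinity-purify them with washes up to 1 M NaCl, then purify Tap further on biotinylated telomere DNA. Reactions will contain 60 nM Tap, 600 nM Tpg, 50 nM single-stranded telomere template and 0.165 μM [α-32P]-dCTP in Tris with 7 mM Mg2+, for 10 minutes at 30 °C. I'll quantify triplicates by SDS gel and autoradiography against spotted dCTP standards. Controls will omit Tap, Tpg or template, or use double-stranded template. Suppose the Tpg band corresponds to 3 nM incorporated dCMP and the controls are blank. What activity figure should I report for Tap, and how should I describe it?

Incorporating 3 nM dCMP in 10 minutes gives 0.3 nM per minute, or 0.05 dCMP per Tap over the incubation. That uses about 2% of the dCTP and labels at most 0.5% of the Tpg, so substrate depletion is negligible.

With so little turnover, could a trace of E. coli DNA polymerase I be responsible? It would have to survive the 1 M salt washes and then attach a nucleotide to a protein, whereas it extends nucleic acid 3′ ends. Labelling of the template by a contaminant in either preparation should also persist when the other protein is omitted, and both lanes are blank. The activity is reasonably assigned to Tap.

Report about 0.005 mol dCMP per mol Tap per minute (5 fmol per pmol per minute), with the spread of your triplicates. Describe it as the apparent specific activity for template-dependent dCMP addition to Tpg, based on total Tap and averaged over 10 minutes at 30 °C with 0.165 μM dCTP, 600 nM Tpg and 50 nM template.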